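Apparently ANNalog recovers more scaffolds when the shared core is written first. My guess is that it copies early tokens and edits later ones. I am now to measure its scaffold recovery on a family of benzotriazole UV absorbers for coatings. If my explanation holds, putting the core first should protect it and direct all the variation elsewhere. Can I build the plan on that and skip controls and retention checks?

I can't assume that mechanism. Early copying is possible, but core-first strings are also randomised, and ANNalog saw more randomised than canonical strings in training. Either could explain the roughly two- to fourfold gain. Forcing the core does help with identical inputs. These gains are known for orexin-2 antagonists, though, and coating additives are different enough to warrant checking.

I'll use a few dozen absorbers. After matching the core, I'll shuffle with RenumberAtoms, write with canonical=False, and select core-first and core-late versions by _smilesAtomOutputOrder. Those will run alongside canonical strings and a fourth arm that forces the opening core tokens without blocking substitution. Every arm gets 5,000 multinomial samples per absorber.

I'll measure how often the core survives and the mean fraction of distinct known Bemis–Murcko scaffolds recovered, disregarding each input's own in both counts. Should core-late match core-first, plain randomisation will do for unforced generation.

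The controls and retention check stay in, and their outcome will set the format for the full family.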